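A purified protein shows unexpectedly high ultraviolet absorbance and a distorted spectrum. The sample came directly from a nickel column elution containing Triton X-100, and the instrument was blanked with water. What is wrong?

The Triton X-100 is the most likely culprit, and a water blank leaves its absorbance in your reading. Its aromatic ring absorbs strongly around 275 to 285 nm, right on top of the protein peak. Even 0.1% gives an A280 of roughly 2 in a 1 cm cell, enough to swamp the protein and flatten the spectrum. Imidazole adds to this, often by a few tenths at elution concentrations, depending on its purity. The protein itself may be fine.

To confirm, scan the elution buffer alone against water from 240 to 350 nm. If it shows the same features, reblank with that exact buffer and reread, diluting sample and blank identically in detergent-free buffer until the total absorbance is below about 1. Treat the result as approximate, because Triton can bind to the protein and column, so the eluate may not match the buffer.

For a dependable concentration now, use a BCA assay after diluting the imidazole below about 50 mM, with standards in the same buffer. A detergent-compatible Bradford also works, but ordinary Bradford is unreliable with much Triton. Comparing bands against BSA standards on a Coomassie gel is a good fallback.

If you need a clean spectrum, rebind the protein to nickel resin after diluting or desalting away the imidazole, wash with 20 or more column volumes without Triton until A280 is flat, then elute and desalt. Dialysis removes Triton poorly, and spin concentrators tend to concentrate its micelles. Next time, leave it out of the washes and elution. If the protein needs detergent, substitute about 0.03% dodecyl maltoside or reduced Triton X-100, both of which absorb little at 280 nm.

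Should the cleaned sample still look odd, absorbance sloping through 320 to 350 nm indicates aggregates, so spin it hard for ten minutes. A peak near 260 nm points to nucleic acid, which nuclease treatment and a 0.5 to 1 M NaCl wash usually remove.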